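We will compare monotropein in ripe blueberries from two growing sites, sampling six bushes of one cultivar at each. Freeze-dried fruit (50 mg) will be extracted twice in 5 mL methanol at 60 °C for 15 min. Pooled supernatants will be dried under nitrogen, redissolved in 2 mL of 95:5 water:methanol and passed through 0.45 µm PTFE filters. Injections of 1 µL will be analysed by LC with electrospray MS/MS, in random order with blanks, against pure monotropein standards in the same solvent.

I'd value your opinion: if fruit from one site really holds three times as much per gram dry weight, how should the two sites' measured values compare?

A comparison between sites tolerates any loss that removes the same fraction from both, so the question is whether a step treats the two sets of fruit differently.

Monotropein is a very polar iridoid glycoside, and two extractions with methanol at 100 mL per gram each provide ample solvent. Warm methanol could esterify its carboxyl group, and fruit acids could promote hydrolysis, but 30 minutes in total at 60 °C with little water and no strong acid is mild treatment. The compound will not evaporate under nitrogen, and it should redissolve readily in 95% water along with the sugars, leaving waxes behind. PTFE has little affinity for it. A hydrophobic membrane may resist wetting with this solvent, but that affects the ease of filtration more than the filtrate's concentration. Any small losses should be similar for both sites.

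Electrospray is the more credible source of bias. The final extract represents 25 mg of dry fruit per mL, much of it sugar, and sugars and acids may elute near monotropein and suppress its signal relative to pure standards. Absolute contents could therefore read low. However, the injection is only 1 µL, and ripe fruit of one cultivar, extracted at equal dry mass, should give broadly similar backgrounds. Erasing the difference would require the richer site's response per molecule to fall to one third of the other's. A disparity of roughly 10–20% is more plausible and would leave the ratio between about 2.4 and 3.6.

The richer site should measure about three times as high as the other, provided the readings lie within the calibrated range. Spiking a pooled sample from each site before extraction would confirm similar recovery and response and support the absolute values, but the comparison is sound as planned.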